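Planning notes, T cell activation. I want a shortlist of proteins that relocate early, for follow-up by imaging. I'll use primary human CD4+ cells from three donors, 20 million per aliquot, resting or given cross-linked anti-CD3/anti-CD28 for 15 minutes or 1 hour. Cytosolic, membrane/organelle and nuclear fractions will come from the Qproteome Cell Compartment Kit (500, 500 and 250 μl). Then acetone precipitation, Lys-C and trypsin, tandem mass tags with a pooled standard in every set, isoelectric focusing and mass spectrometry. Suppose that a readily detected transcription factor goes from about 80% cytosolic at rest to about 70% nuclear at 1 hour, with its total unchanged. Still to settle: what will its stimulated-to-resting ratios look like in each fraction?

The obvious expectation is a reciprocal change at 1 hour. The cytosolic share falls from 80% to at most 30%, giving a stimulated-to-resting ratio of about 0.38 or less. The nuclear share rises from at most 20% to 70%, giving 3.5 or more. Any membrane/organelle share pushes both ratios further from 1.

Could the processing erase that? The unequal extraction volumes cancel, because each fraction is compared with its own resting counterpart, and so does the pooled standard. Normalizing to total protein is safe provided most proteins stay put, which is reasonable within an hour. Carryover between fractions matters more, since these cells have little cytoplasm, but it would have to be severe. If a tenth of the cytosolic pool ended up in the nuclear extract, the nuclear ratio would be 73/28, still about 2.6. Co-isolated peptides will also pull tag ratios toward 1, although prefractionation limits this and the protein is readily detected. Neither effect should hide or reverse a shift this large.

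The reciprocal pattern holds. At 1 hour I expect roughly 0.4 in the cytosol and roughly 2.5 to 3.5 in the nucleus, with the same directions in all three donors. The membrane/organelle fraction should show little signal, possibly tracking the cytosol through carryover. The 15-minute ratios depend on import speed and can't be fixed from these numbers. This factor should make the imaging shortlist.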